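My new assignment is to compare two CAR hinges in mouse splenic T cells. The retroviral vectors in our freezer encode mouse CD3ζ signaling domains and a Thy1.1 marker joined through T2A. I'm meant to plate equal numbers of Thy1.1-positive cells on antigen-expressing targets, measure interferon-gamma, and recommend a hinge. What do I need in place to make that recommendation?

Thy1.1 will tell me which cells were transduced. I need separate evidence that they contain CAR.

The failure I have in mind is known in retrovirally transduced primary human T cells, for one CD8-hinge peptide CAR linked to P2A-CD34. The marker stains well while the receptor is poorly expressed, although that receptor works without the cassette. Its CD28-hinge partner works with the cassette, so matching on the marker puts the blame on the hinge. I can't assume this carries over to mouse cells and T2A-Thy1.1, but my comparison leans on a marker in the same way.

I'll therefore blot both freezer constructs in transduced cells, choosing an anti-CD3ζ antibody that recognizes the mouse domain. I need similar Thy1.1-positive fractions, equal protein, GAPDH as a loading control, and an untransduced lane. The CAR should sit above endogenous CD3ζ. That band reports total protein, without establishing surface display.

Comparable bands will let me normalize on Thy1.1. If one is absent or far fainter, I'll base my recommendation on a comparison of both hinges without the marker cassette.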